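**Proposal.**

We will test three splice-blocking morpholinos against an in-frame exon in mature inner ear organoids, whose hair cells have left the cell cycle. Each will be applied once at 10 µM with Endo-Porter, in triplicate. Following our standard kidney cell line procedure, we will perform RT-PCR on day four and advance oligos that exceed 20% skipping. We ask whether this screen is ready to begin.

**Review.** The screen makes a final pass-or-fail decision on a date established in fast-growing cells. Under such a rule, candidates that merely need longer are discarded along with those that will never work. Parasitologists meet this when certain Toxoplasma mutants survive a drug but multiply too slowly to leave visible patches in host cells, and are counted as dead.

An oligo below 20% on day four could be one of those uncounted survivors. The error would run towards rejection, and all three might be lost.

I recommend a revision. In mature retinal organoids, skipping from one 10 µM application can increase through week four, and weekly applications increase it further. This rests on little evidence and may not extend to hair cells, so the applicants should first run a pilot of single and weekly dosing, sampled on day four and weekly for a month, with age-matched control-oligo groups. Continued gains would show that day four is premature. They should monitor toxicity and answer weak skipping with longer or repeated treatment first, since concentrations from 25 µM upward harm the retinal cultures.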